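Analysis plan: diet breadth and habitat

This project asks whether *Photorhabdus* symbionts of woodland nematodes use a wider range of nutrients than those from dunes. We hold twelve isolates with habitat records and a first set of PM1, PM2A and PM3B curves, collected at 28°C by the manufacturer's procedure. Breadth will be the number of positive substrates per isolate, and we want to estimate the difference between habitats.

The counts must be measured again before habitats are compared. The manufacturer's fluid, IF-0a, is reported to hinder respiration and growth in this genus, so an isolate with an apparently narrow diet could simply be inhibited. Carbon wells may also lack usable nitrogen, as the strains characterized so far cannot use inorganic forms. Rescaling cannot recover signals that never developed.

**Fluids.** We will substitute sterile M9 without ammonium: 22 mM KH₂PO₄, 12.5 mM Na₂HPO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, plus Dye Mix A at 1×. The carbon mix will contain 0.05% w/v Casamino Acids. The nitrogen mix will instead contain 20 mM D-mannose. Neither requires vitamins at this temperature.

**Pilot.** This recipe rests on very few strains and may not be optimal. Each isolate will therefore be tested in both fluids, with both supplements present and identical dye and density. Less color in IF-0a will implicate the fluid, whereas varying supplements alone could disguise inhibition as a nutritional need. We will titrate Casamino Acids to the smallest amount giving strong color with mannose and little in its absence. Glutamate versus no nitrogen will verify the nitrogen mix.

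**Measurement.** Colonies grown on LB agar for 48 hours will be suspended in the appropriate mix at 85% transmittance, then diluted 0.12 mL into a final 12 mL per plate. Triplicate plates, filled at 100 µL per well, will be read every 15 minutes over 48 hours at 28°C.

**Analysis.** A substrate will count only when its replicates consistently exceed their own plate's negative control. We will report the habitat difference in mean count with a confidence interval, treating isolates as the units and excluding the original curves. Conclusions will concern respiration, which can occur without growth.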